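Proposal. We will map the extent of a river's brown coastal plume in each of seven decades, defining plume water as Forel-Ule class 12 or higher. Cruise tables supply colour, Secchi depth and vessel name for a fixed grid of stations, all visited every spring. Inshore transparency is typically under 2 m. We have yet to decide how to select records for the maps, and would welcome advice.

Review. Uneven coverage is the usual objection to historical maps, but a fixed grid visited each spring answers it. My concern is that the definition relies on the upper part of a scale, and the tables don't show that this part was always available. Where a tool stops short of a threshold, nothing is ever recorded as crossing it, however sound the entries look. Your early maps could show little or no plume, followed by a spurious expansion.

Your threshold falls exactly where two colour sets meet: Forel covers 1-11 and Ule covers 12-21. Older cruises may have sailed with just the first and never mentioned it.

Select records as follows, before any outlier screening. Pool stations that shared a vessel, take samples with Secchi depths of about 2 m or less, and count classes of 12 or more by year. Adjust that cutoff to where such classes are common in known full-scale years. Treat years with almost none, despite many turbid samples, as probably capped, and omit them whole even if no equipment change is documented. An isolated brown reading may reflect occasional use of the Ule set, so begin the maps only where high classes appear consistently.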